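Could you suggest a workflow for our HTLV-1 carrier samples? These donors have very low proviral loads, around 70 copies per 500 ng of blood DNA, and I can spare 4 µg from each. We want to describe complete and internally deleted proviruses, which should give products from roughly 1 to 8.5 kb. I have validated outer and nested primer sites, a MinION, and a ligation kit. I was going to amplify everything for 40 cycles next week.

Make one change above all: deliver those 40 cycles as four sets of ten, with a cleanup and new mix between sets. An unbroken run may leave you short of DNA for ligation.

Someone may urge you to separate sizes first, citing (short gain / long gain)^40. With guessed gains, that predicts a thousandfold or greater excess of deleted forms, which is far too gloomy for this schedule. Expect several bands, including full length. Replenishment and removal of primer artifacts probably explain this, though the mechanism is unconfirmed and the evidence is limited.

Begin with six reactions per donor, each containing 500 ng in 50 µl. Run six cycles with your outer primers and LongAmp Taq, followed by 1.0× beads. Order your nested primers with unique molecular identifiers (UMIs) and universal tails, and use them for two cycles. Clean that product with 0.9× beads in a buffer that favors fragments above 1.5–2 kb.

Put all of it into the first ten-cycle set with universal primers, allowing ten minutes at 65°C for extension. Purify with 1.0× beads, recover in 30 µl, and take 10 µl forward. Stop after the fourth set and its cleanup.

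Look at each reaction on a gel, bearing in mind that long molecules stain more brightly per copy. For ligation, fmol ≈ 1,515 × ng / mean bp, so 200 ng averaging 4 kb is about 76 fmol.

Set your read filter below 1 kb, sort by UMI pair, remove chimeric combinations, and seek about 15 reads per consensus. Combine similarly sized sequences over 99.5% identical, because pre-amplified siblings receive different UMIs. Only appearance in separate reactions demonstrates multiple copies.

Spend the leftover DNA on limiting dilution, and consider fractionation only if it reveals long forms your deduplicated set lacks. Anticipate recovering about one copy in eight. Primer mismatches will hide some proviruses, close relatives will merge, and even matching length distributions cannot guarantee true proportions.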